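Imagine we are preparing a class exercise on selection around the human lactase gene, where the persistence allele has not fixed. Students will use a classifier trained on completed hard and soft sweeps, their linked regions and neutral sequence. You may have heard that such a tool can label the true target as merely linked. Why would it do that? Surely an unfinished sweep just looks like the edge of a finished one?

Ordinarily we would keep only hard and soft calls, but in mosquito simulations that loses most partial hard sweeps, chiefly to linked labels. Resemblance to a sweep's edge is a reasonable guess at why. Experience differs among labs, so first test our classifier on centered partial sweeps simulated under human history, with completed and neutral controls. If it often errs, add partial hard, partial soft and a linked class for each, which can recover most. Give students the retrained version if held-out detection improves at little cost elsewhere.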